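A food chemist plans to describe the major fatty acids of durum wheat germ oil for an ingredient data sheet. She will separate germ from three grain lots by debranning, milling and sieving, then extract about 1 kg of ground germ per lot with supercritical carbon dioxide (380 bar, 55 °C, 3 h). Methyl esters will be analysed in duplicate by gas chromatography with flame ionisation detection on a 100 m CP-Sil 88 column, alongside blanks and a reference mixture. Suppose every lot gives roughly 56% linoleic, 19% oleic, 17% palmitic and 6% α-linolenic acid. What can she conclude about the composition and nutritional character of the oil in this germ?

Starting at the grain, I expect some bran and endosperm to accompany the germ, but both contain less oil, of broadly similar composition, so they should barely move the percentages. Milling lets lipase release fatty acids, which base-only methylation would miss, so I would use a method that includes them.

Could extraction skew the profile? Carbon dioxide at 380 bar dissolves these similar C16 and C18 triglycerides with little discrimination. It leaves most polar lipids behind, but if those were roughly a tenth of the lipid and differed by ten points in one acid, the shift would be only one point. At 55 °C with little oxygen, polyunsaturate loss should be negligible. The resulting esters are not readily lost by evaporation, separate well on this column and give similar detector responses.

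She can conclude that the oil from these lots is consistently rich in linoleic acid, with about 62% polyunsaturated, 19% monounsaturated and at least 17% saturated fatty acids. It supplies both essential fatty acids, at an omega-6 to omega-3 ratio near 9:1. I would list these as percentages of total fatty acids and name the extraction method. They support the data sheet, though they do not themselves demonstrate a health benefit.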